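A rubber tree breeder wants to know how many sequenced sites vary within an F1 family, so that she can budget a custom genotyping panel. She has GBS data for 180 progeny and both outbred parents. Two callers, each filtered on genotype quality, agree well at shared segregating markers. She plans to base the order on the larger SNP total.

That total could commit her to thousands of assays for sites that never vary. With M monomorphic sites, n called individuals and an independent false-heterozygote probability e, about M[1 − (1 − e)^n] sites become spurious SNPs. Because M is large, even rare errors surviving strict filtering matter. Agreement at segregating markers does not measure this term.

Inheritance separates it out. Define Ho = heterozygotes/n and MAF = minor allele copies/(2n), then place boundaries between the expected values.

| Cross | Expected Ho, MAF | Rule | Errors |
|---|---|---|---|
| AA×AA | 0, 0 | Ho <0.2 | Minor-allele calls |
| AA×Aa | 0.5, 0.25 | Ho 0.2–0.8, MAF ≤0.37 | Minor-allele homozygotes, inconsistent parents |
| Aa×Aa | 0.5, 0.5 | Ho 0.2–0.8, MAF >0.37 | Homozygous parents |
| AA×aa | 1, 0.5 | Ho >0.8 | Homozygous progeny, heterozygous parents |

She should therefore classify all of each caller's nonrepetitive sites called in about 80% of trees or more, across several quality cutoffs. She can then choose a caller by each class's errors at matched numbers of middle-class calls, and budget without the AA×AA sites.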